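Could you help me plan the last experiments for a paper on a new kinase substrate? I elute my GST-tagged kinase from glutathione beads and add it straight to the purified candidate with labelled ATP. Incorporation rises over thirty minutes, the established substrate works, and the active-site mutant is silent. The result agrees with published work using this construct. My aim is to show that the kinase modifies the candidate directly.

Every observation you cite, including the published one, comes from enzyme still attached to GST. Such preparations can gain substrates while retaining normal activity on established ones. An active-site mutation abolishes that extra labelling too, so your controls leave the question open.

1. Make tag removal the priority. Cleave half an eluate, deplete GST and protease, mock-treat the other half, and confirm cleavage and integrity by gel.
2. Produce a small-tag construct, preferably also in a second host.
3. Titrate all forms against both substrates side by side, matching molarities, times and exposures.
4. Within the linear range, compare background-subtracted ratios of candidate to established substrate signal.
5. Test the candidate in its native form, and benchmark against any kinase known to modify that site.

If the ratio survives, publish direct phosphorylation in vitro with its relative efficiency. Selective loss of candidate labelling means the activity you detected depends on the tagged preparation, while loss of both signals points to damaged enzyme. Until then, your draft should credit the fusion preparation and state that tag independence is untested.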